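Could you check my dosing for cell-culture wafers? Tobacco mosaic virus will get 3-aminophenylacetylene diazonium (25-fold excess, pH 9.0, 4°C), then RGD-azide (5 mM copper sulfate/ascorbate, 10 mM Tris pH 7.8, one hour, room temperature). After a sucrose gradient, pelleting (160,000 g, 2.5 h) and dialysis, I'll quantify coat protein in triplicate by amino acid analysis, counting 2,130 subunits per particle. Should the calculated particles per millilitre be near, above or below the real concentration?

Your calculation relies on two things: that the amino acids recovered reflect a known protein sequence, and that each particle contains a known number of subunits.

Amino acid analysis is simplest for a pure, unmodified protein, whereas yours carries RNA, azo-modified tyrosine and a peptide. Tyrosine will read low, the peptide adds arginine, glycine and aspartate, and purine breakdown during hydrolysis adds a little glycine. Using glycine alone would mislead, because the coat protein has few glycines. Across a 158-residue subunit, though, a short peptide and about three nucleotides shift the total by only several percent. You can avoid even that by calculating from stable residues absent from your peptide, such as alanine, leucine and phenylalanine.

The figure of 2,130 assumes intact 300 nm rods. If coupling broke them, the protein measurement would remain right but you would underestimate the number of objects. A twofold error would require about one break per rod on average. TMV is a robust particle, however, and these conditions are within its usual tolerance. The pH 9 step is near the range where alkaline stripping begins, but it is done cold, and the click reaction is short and nearly neutral. Copper and ascorbate can oxidise residues or nick RNA without taking the protein helix apart. Free subunits and small fragments would also be largely removed by the gradient, before you measure anything. Some shorter rods and end-to-end pairs occur in any preparation, and they don't alter the amount of protein delivered.

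The calculated concentration should be near the real one, roughly within 10–20% when expressed as full-length particles, which is the useful unit for coating wafers. Divide the molar coat protein concentration by 2,130 and convert with Avogadro's number. As an arithmetic check, 1 mg/mL of coat protein, excluding the modifications, corresponds to about 1.6 × 10¹³ particles per millilitre.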